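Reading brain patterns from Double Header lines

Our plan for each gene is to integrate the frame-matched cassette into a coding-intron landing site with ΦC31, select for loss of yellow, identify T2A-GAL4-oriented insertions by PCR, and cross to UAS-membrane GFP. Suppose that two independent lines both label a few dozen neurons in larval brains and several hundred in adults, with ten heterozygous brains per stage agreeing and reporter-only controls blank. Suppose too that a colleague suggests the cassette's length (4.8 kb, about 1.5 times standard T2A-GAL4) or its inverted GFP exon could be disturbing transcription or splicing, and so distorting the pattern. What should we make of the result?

The cassette has no promoter of its own intended to drive GAL4. Expression depends on transcription of the host gene, splicing into the cassette and in-frame translation through T2A. Its length adds only about 1.6 kb to the standard design, roughly a minute or two of transcription, and fly genes routinely accommodate much longer introns. That is far too little to explain a difference between larval and adult brains.

The inverted GFP exon is also an unlikely source of distortion. Splice signals are strand-specific, so its acceptor and donor are not presented as such in the host transcript. In the GAL4 orientation, it also lies beyond the GAL4 polyadenylation signal. A cryptic site is conceivable, but would most likely reduce GAL4 output. To manufacture this result, it would have to suppress expression in hundreds of larval neurons while sparing a reproducible few dozen and permitting adult expression. Nothing observed suggests that. The two lines share a cassette and landing site, so their agreement does not itself test this idea, although it does argue against a faulty individual integration. The blank controls exclude appreciable reporter leak.

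A more ordinary limit is that GAL4 amplifies weak expression and membrane GFP persists, so labelling can lag behind or outlast transcription. This blurs timing and expression level, but is unlikely to create a roughly tenfold expansion across metamorphosis, when many adult neurons mature.

The result is best read at face value: the gene is detectably expressed in a restricted set of larval neurons and a considerably larger adult set. Neither cassette length nor the inverted exon gives good reason to discount the pattern or rebuild the lines. The membrane label identifies the expressing cells and their projections, rather than the location or amount of the native protein.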